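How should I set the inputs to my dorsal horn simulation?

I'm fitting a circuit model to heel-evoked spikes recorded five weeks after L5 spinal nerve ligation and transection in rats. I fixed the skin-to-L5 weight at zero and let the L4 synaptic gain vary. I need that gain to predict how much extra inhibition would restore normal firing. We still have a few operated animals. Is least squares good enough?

Your zero matters more than your fitting method. L5 can regrow past the outside of the knot as an easily missed translucent bridge, responding to sciatic stimulation by week two and supplying the paw by weeks three to four. Your L4 gain would absorb that input.

In your remaining rats, record before and after re-cutting the stump and all regrowth at the original lesion. Then verify that sciatic shocks no longer activate the L5 root. Fit L4 gain to the post-cut data, allowing for changed excitability as spontaneous L5 firing subsides. Otherwise, call your estimate a combined gain.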